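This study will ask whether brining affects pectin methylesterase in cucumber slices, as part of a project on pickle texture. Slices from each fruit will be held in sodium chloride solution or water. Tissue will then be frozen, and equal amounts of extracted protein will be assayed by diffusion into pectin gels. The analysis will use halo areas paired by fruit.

The paired difference will be reported as extractable activity only. In Arabidopsis seedlings, that measure stays similar after salt treatment, although soluble pectin gives stronger de-esterification signals and salt added to the gel markedly increases measured activity. This pattern is not established for cucumber, so two further comparisons will test our material.

To assess assay sensitivity, we will divide an unbrined extract between gels supplemented with 100 mM NaCl or water. Protein loads and buffer volumes will match, and each gel will carry boiled extract. Differing areas will indicate a salt-sensitive assay, without demonstrating stimulation inside the slices.

To assess the wall, we will prepare boiling-water extracts of alcohol-insoluble residue from both treatments. Dots of 5 µg sugar will be probed with 2F4 in the presence of calcium, supported by LM18, alongside controls de-esterified in Na₂CO₃ at pH 11. Inferences will cover this soluble fraction alone.

We will run the blots regardless of the gel results, and will not declare brining ineffective from matching halos.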